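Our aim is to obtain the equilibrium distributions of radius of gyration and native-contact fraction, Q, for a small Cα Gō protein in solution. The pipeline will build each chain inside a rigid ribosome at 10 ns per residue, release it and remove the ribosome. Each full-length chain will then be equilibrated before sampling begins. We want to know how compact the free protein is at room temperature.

Native-contact values recorded during synthesis come out too high when a Gō chain grows too quickly in a ribosome tunnel. An analysis of that stage would need slower growth, normally 100 ns per residue for a small model refolding in about 300 ns. All our measurements, however, concern the released, full-length protein at equilibrium, and equilibrium properties do not depend on how the chain was built. We will keep the 10 ns interval, exclude the synthesis and equilibration frames, and calculate both distributions from the remaining solution trajectories.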